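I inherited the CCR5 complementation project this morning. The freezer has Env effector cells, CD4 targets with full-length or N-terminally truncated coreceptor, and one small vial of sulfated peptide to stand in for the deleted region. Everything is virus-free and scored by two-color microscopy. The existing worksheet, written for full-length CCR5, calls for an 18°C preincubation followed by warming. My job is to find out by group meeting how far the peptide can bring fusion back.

My first thought is to add peptide just before warming, since it binds fast. But the slow event seems to come afterward, when Env engages the truncated receptor, and that needs peptide already bound. I would be preincubating for nothing. Going straight to 37°C could also cost me severalfold, probably through Env inactivation. So I will put 200 μM peptide in as the cells meet and never wash it out.

I cannot copy the worksheet's temperature either, because truncated CCR5 engages poorly at 18°C. I will find the warmest setting that gives no fusion with peptide present, expecting roughly 27°C, and check the full-length line separately. Each gets two hours at its own setting, then two at 37°C.

For scoring, I will divide fused cells by fused cells plus unfused targets contacting effectors. Then I will subtract the truncated line's peptide-free fraction, divide by the full-length fraction, and multiply by 100.

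I also need receptor staining and wells given saturating gp41 inhibitor just before warming to prove the arrest. These conditions rest on very few Envs, so I will include direct coculture, late peptide, and longer holds. My slide should say that this measures capacity rather than efficiency at body temperature.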